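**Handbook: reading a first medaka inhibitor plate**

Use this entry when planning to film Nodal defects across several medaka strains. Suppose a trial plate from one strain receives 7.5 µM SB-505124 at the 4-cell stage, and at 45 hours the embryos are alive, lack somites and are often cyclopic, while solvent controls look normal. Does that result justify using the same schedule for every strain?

1. Accept that early dosing worked for this clutch, because the embryos survived with the expected defects.
2. Do not extend that conclusion to other strains. Medaka dosed before blastula can disintegrate, for reasons still unknown, although the evidence is meager and comes only from Cab fish.
3. If you need early inhibition, pilot each strain, since tolerance may differ. Give siblings drug or matched solvent from four cells or stage 11, and compare survival and defects at 45 hours.
4. Otherwise, treat every strain at blastula (stage 11), because hours are easier to spare than clutches.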